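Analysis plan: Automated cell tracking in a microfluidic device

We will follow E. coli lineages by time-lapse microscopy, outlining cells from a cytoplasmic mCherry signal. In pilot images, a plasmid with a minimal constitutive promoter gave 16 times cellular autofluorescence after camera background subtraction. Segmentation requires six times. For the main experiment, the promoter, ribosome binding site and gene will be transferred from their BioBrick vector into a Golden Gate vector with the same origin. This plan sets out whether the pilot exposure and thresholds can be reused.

The transfer replaces the bases immediately ahead of a minimal promoter. RNA polymerase contacts this DNA, and even a four-base scar change can shift output more than tenfold, so the pilot settings cannot be assumed valid.

Expected brightness after an f-fold loss is 1 + (B - 1)/f. With B = 16 and a tenfold allowance, that is 2.5, below our requirement. We will therefore image the new construct beside the pilot strain before reserving long runs, and proceed if it performs adequately.

Otherwise, we will restore the original upstream junction. If that is impossible, we will insert 36 random bases between scar and promoter in the worst-performing junction we intend to use. A single designed spacer would be another untested context. About two 96-well plates of clones will be compared with the pilot strain by flow cytometry, using geometric means. Matching clones will be retested, sequenced and checked behind a second junction.

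Because polymerase can reach past the spacer, thresholds will be fixed only from images of the final construct.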